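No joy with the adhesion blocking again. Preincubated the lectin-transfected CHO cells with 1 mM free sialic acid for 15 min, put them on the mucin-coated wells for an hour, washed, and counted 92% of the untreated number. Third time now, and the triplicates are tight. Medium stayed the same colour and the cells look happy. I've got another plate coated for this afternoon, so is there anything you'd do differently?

Yes, I'd change the inhibitor, because 1 mM free sialic acid is probably too weak to compete with a multivalent mucin surface. The free sugar is also over 90% beta anomer, whereas most sialic acid-binding lectins recognise the alpha-linked form. Your 92% therefore doesn't yet tell you whether adhesion depends on sialic acid.

For this afternoon, I'd set up the following in triplicate:

1. Treat some coated wells with a broad-specificity sialidase, about 50 mU/mL for an hour at 37 °C, alongside buffer-only wells, then wash. This is your most informative test, since a large drop shows sialic acid dependence without needing a competitor.
2. Include mock-transfected or parental cells on mucin, and transfectants on BSA alone. If either sticks nearly as well, background is hiding the lectin's contribution. Block with 1% heat-denatured BSA.
3. Preincubate cells with soluble mucin at 0.1 and 1 mg/mL, which should compete much better. If you have sialyllactose of the appropriate linkage, try 1, 3 and 10 mM, with lactose as the control.
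4. Keep inhibitors present throughout, and shorten adhesion to 20 to 30 minutes for all wells, including untreated ones. An hour gives CHO cells time to spread and attach by other routes. Use serum-free buffer with calcium, since serum supplies adhesive proteins.

If free sialic acid is your only small inhibitor, try 10 and 30 mM with salt-matched controls. Neutralise the stock first, because although your medium coped with 1 mM, it may not at these concentrations.

If adhesion is transfectant-specific but survives sialidase, check that the digestion worked, for example by loss of SNA or MAL II staining. Bovine submaxillary mucin in particular carries O-acetylated sialic acids that resist some sialidases. Your fallback is a blocking antibody or a binding-site mutant. If the lectin is a Siglec and the specific signal is small, sialidase-treat and wash the cells too, since their own glycans can mask it.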